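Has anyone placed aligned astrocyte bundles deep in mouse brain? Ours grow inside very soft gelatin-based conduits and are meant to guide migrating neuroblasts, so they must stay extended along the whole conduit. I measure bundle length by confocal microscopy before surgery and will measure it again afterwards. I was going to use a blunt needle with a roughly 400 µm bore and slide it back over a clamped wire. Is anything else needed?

Add a temporary closure over the tip. Even such a narrow opening can admit brain as you advance, shortening the bundle against the wire before you start releasing it.

Find thin polyurethane tubing that just passes over the needle. Leave enough to grab above the skull, plus free shaft for it to slide along. Fuse the end in a bag sealer, pare the fused part to 0.5 mm, and nick through it three times in line with the tube. Try these in a gel block until they penetrate intact and pop with a light tug.

Sheath the loaded needle under sterile conditions and lower it through a dural opening. Secure it at the target, pull the sheath up to burst the end, and withdraw the pair over your clamped wire.

Expect roughly 150 µm of extra track diameter with similar tubing, which matters in a mouse. The approach has only thin support, from neuronal grafts in rats. Verify yours in a few mice euthanised immediately, measuring the labelled bundle itself in cleared 2 mm slabs.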